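Is the gentler route always necessary? Dissecting rat eyes fresh seems to protect their drug content, but smears drug-rich pigment onto the retina. A short spell in formalin gives cleaner layers, and pigmented eyes lose unexpectedly little drug. Why remains unsettled.

Nor does ubiquitin bound to cysteine always need delicate handling. If it is abundant and reducing agents are omitted, enough withstands boiling and digestion for mass spectrometry to locate it. Both signals are tougher than their reputations.

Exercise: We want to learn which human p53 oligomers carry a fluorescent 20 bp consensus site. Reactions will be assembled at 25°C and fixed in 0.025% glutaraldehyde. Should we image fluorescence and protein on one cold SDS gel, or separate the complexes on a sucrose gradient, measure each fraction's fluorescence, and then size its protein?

Solution: The longer route's attraction is that it shields the signal from a harsh step. As with eyes and ubiquitin, such protection may be unnecessary when the target is held fast or plentiful. The gradient resembles fresh dissection: it avoids a feared loss, here of DNA into SDS, but risks mixing neighbouring species and assigning DNA to the wrong one.

Choose the single gel. Short duplexes remain with mildly fixed p53 despite glutaraldehyde's poor reactivity towards them, a fact still unexplained. Fix for 20 minutes, load without heating, and run at 4°C and 150 V for about 3.5 hours, alongside a binding-defective mutant. Scan before staining, then superimpose the images to see DNA on the tetramer and its multiples.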